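A marker is only known to be specific among the things it was tested against. My reading today gave me two examples.

Ecologists count microbes with a certain pathway by matching short DNA reads to one gene, phnJ. The count can far exceed that of an obligatory partner gene, probably because fragments of genes with other jobs match too.

Physiologists use the G42 mouse line to light up fast-firing inhibitory neurons in neocortex. In piriform cortex it lights up slower cells, which inherit a reputation they don't deserve. In both cases, something else seems to answer to the target's name.

Now for my own job.

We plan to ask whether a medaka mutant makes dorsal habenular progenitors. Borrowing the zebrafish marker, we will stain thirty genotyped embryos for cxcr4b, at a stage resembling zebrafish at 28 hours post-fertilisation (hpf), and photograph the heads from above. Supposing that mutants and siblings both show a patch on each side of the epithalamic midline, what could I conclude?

I too would be letting one label name cells where nobody has checked what else it marks. My probe corresponds to phnJ or G42, and the young medaka brain to the unfamiliar sample. Any neighbouring cells expressing cxcr4b would pass as progenitors, so I could call a mutant normal when it has none.

In zebrafish this is a known error. The paired patches at 28 hpf are mainly pineal projection neurons, which can persist when habenular progenitors fail to form. Habenular signal is then absent or confined to a few left-sided cells, so it is scored at about 36 hpf, apart from the pineal, and confirmed with brn3a at 48 hpf.

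For medaka I have only a suspicion, and can't borrow those hours. I could report preserved epithalamic expression, with progenitor formation undetermined. To go further, I'll run a wild-type time course with HuC/D and nuclear counterstains, outline the pineal, and find when cxcr4b reliably appears beside it. I'll score mutants then, and check habenular brn3a later.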